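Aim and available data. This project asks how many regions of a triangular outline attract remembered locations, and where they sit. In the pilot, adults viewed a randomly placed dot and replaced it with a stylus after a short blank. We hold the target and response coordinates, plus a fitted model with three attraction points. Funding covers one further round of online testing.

Planned analysis. The pilot model may undercount attractors, and relocating its three points to the vertices would not test that. We will therefore map the entire density through iterated reproduction. About 500 uniformly seeded chains will each pass through roughly 20 people, every response becoming the next target, with extensions until the distribution stabilizes. Final positions will receive Gaussian smoothing at 0.025 of image size. We anticipate regions of unequal strength toward sides and vertices. Only peaks stable across split halves and kernel widths will count, and the total will be stated as conditional on viewing time and smoothing.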